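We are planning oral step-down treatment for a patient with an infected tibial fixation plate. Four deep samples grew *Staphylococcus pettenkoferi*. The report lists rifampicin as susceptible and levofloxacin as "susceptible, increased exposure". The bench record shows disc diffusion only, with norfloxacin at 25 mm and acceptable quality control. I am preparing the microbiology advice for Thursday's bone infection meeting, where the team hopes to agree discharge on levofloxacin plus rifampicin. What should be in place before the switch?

You need a measured levofloxacin minimum inhibitory concentration (MIC) first. The current category was inferred because norfloxacin reached 17 mm, the cutoff shared across staphylococci. However, *S. pettenkoferi* ordinarily gives about 36 mm, and 25 mm is within the range where resistant isolates can fall. Routine quality control cannot detect this mismatch. If levofloxacin is inactive, the patient would effectively receive rifampicin alone, which readily selects rifampicin resistance.

1. Verify the species identification, change levofloxacin to pending, and tell the team. Advise continuing active treatment in the meantime.
2. Request broth microdilution now. A passing zone under roughly 30 mm is reason enough in this species, and bone or bloodstream infection makes direct testing worth considering at any diameter. Even a failed screen would merit an MIC when the drug is needed, because some isolates resist only norfloxacin.
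3. Apply EUCAST version 15. An MIC greater than 1 mg/L is resistant, while one greater than 0.001 and no higher than 1 mg/L is "susceptible, increased exposure".
4. If the result is resistant, verify it with a second method, such as a gradient strip. Mutations in gyrA and parC would lend further support. Confirmed resistance replaces the inferred result, and the team will need another active partner for rifampicin.
5. If the MIC supports the original category, the team can consider the combination with increased-exposure dosing and the usual safety and interaction checks.
6. If nobody can perform the test, amend the report to "not determined", explain why, and plan around another agent.

Tell the meeting that resistance is possible but unproven. The evidence is limited, most passing screens are correct, and 30 mm is not a validated breakpoint. Your laboratory can assess it later by plotting zones against MICs for this species, using one isolate per patient, and placing the trigger near the bottom of the large-zone cluster. Dividing the resistant isolates that passed by all resistant isolates gives the local miss rate.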